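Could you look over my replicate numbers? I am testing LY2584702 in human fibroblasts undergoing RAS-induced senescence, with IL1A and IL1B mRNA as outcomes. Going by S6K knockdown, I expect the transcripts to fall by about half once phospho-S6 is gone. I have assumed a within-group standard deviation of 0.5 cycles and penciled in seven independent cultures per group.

Change the expected effect first. This compound suppresses phospho-S6 but reduces those transcripts only slightly, whereas silencing either kinase reduces cytokines with the marker nearly intact. Losing the band does not promise a knockdown-sized response.

1. Plan around a 20% decrease and be prepared to detect nothing. This is a judgment based on one fibroblast model, so check it in a pilot.

2. Recalculate with δ = −log2(1 − 0.20) = 0.32 cycles. For 80% power at two-sided α = 0.025 per gene, each group needs about 19(σ/δ)² + 2 cultures. Your σ of 0.5 makes that roughly 48.

3. Try dividing each induction between vehicle and drug. You then need about 9.5(s/δ)² + 3 pairs, where s is the pilot standard deviation of paired ΔCt differences. If that is still too many, aim to exclude a large effect with a confidence interval.

4. Start at 2 µM, with 25 nM Torin1 and combined S6K1/2 knockdown as positive controls. Refresh the drugs every two days.

5. Verify that LY2584702 lowers phospho-S6, spares phospho-4EBP1 and maintains arrest.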